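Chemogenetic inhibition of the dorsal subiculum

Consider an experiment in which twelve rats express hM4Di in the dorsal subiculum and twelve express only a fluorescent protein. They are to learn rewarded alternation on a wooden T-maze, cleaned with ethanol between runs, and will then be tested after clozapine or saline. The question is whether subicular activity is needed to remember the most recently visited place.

The design needs both stationary and rotated trials from the beginning. Ethanol reduces odor but leaves grain, joints, and scratches. A partly inhibited rat may alternate by these features and score normally despite impaired spatial memory. Rotation makes all such cues unreliable together.

Add a fourth arm to make a symmetrical, rotatable cross, and provide prominent room landmarks. Give about twelve standard sessions of eight trials, then at least four drug-free rotation sessions.

On a rotated trial, block north and run the forced sample from south. Remove the rat and turn the maze 90° or 180°, varying angle and direction unpredictably. Block the new north arm, release from the new south arm, and reward the room location opposite the sample. Match handling and delay, ideally near 10 seconds, across versions.

Test both groups under clozapine and saline in counterbalanced order, confirming that controls stay well above chance. Examine the virus-by-drug interaction in each version. Calling a deficit rotation-specific also requires the three-way interaction with task, and even then rotation may simply be harder.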